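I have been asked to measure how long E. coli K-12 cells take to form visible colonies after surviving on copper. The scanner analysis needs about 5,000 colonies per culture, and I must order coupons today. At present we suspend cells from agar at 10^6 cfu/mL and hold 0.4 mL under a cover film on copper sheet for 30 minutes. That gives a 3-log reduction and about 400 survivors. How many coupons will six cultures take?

At our present density I would need thirteen copper coupons per culture. Could I simply load more cells? A copper-binding calculation would say that they will mop up the ions and escape killing. On the metal, though, log reduction tends to stay roughly constant from 10^5 to 10^9 cfu/mL, perhaps because the surface keeps supplying ions.

So I will plan with survivors = density × volume × 10^(−R), where R = log10(control count / copper count). At 10^8 cfu/mL, I expect 40,000 survivors. One copper coupon and one inert control per culture should do.

I must get the extra cells from agar and suspend them in 1/500 nutrient broth. Liquid-grown cells are harder to kill, and a shorter exposure would also change the treatment whose aftermath I am measuring.

The density evidence is thin and other labs' results are mixed, so I will order pilot coupons too. I will run three densities side by side from three independent cultures, and check the slope of R against log10 density, with its confidence interval, before scanning anything.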